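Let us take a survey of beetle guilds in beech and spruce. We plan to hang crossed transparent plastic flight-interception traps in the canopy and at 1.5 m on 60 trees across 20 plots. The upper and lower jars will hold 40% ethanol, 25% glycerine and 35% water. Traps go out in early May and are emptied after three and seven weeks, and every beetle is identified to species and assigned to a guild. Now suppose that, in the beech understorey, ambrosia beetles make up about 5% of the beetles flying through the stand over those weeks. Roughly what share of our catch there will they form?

Imagine that the survey finishes with consistent replicates and sound identifications, yet wrongly concludes that ambrosia beetles dominate the beech understorey. The step that none of those checks would see is capture itself. Catch share tracks flight share only if the guilds are intercepted about equally, and every one of your traps releases ethanol. That is the cue by which ambrosia beetles such as Xylosandrus germanus, Xyleborinus saxesenii and Anisandrus dispar find stressed or dying wood.

Could the release be too weak to matter? Only about a twofold advantage over other beetles would turn 5% into nearly 10%. Jars of 40% ethanol venting through funnels should comfortably exceed that. Evaporation and rain will weaken the lure between visits, but May and June cover major dispersal flights, and X. germanus in particular flies low, near your 1.5 m traps. Some other beetles also respond to ethanol, but generally much less strongly. As a rough illustration, a tenfold advantage gives 34% of the catch and a thirtyfold advantage gives 61%.

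I would therefore expect ambrosia beetles to form far more than 5%, roughly a third to two thirds of the beech understorey catch, depending on the local species and weather. That would depress every other guild's share and could distort the comparisons between heights and tree species. Use an ethanol-free preservative such as propylene glycol with a little detergent. If you need continuity with the ethanol mixture, run both on well-separated traps to measure the bias.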